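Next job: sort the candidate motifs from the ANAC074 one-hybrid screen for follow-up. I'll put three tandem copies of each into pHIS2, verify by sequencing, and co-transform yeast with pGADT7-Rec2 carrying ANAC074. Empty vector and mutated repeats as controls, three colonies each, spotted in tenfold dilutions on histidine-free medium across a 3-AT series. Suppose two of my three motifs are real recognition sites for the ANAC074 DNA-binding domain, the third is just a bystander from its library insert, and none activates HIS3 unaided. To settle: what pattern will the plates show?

Growth here depends on His3 output exceeding inhibition by 3-AT, so the first concern is growth from other sources. Basal HIS3 leak and histidine carried over in the inoculum can produce a haze in the densest spots. Neither should sustain dilute spots once 3-AT is present, and both affect the empty-vector controls equally.

Besides inhibiting His3, 3-AT inhibits catalase and stresses yeast at high doses. That burden is shared by all strains, so it narrows the useful concentration range without favouring a motif. Any growth cost of expressing ANAC074 is likewise shared by its mutated-repeat controls.

Joining the repeats also creates new junction sequences, which could accidentally give the bystander a binding site. This requires a specific match within a few bases, so it is unlikely and can be checked in the sequencing reads.

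The two real motifs should therefore support growth with ANAC074 into the higher dilutions, at 3-AT concentrations that suppress their empty-vector and mutated-repeat controls. They may fade at different concentrations, reflecting different activation strengths. The bystander should resemble its controls, with some leaky growth at zero or low 3-AT and little or none above that. All strains should grow on histidine-containing medium lacking leucine and tryptophan.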